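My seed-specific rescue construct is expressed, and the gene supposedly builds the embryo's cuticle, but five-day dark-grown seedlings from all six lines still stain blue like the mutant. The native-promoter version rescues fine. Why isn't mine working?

It may be working. A seedling can leak even when its embryo had a good barrier, since the elongating hypocotyl stretches its cuticle and makes lots more. If the gene is also needed then, only the native promoter would rescue seedlings.

So first stain embryos, beside wild type, mutant and the native rescue. Dissect them fully expanded but not yet drying, since even wild type takes up dye when young. Give uninjured ones one minute in 0.05% toluidine blue with 0.4% Tween 20, then rinse well. If the mutant stains and yours don't, you have rescued the embryo and probably need seedling expression too. If the mutant is also clean, its defect may only arise after germination.

If your embryos still leak, my best bet is that your promoter switches on too late. Common seed promoters, such as napin and oleosin, peak during maturation, whereas the embryo cuticle starts forming around the globular stage. Six failures make insertion effects unlikely. Try an early epidermal promoter such as ATML1, bearing in mind that it also works after germination.

Next is the wrong tissue, since expression in whole seeds could come from embryo, endosperm or seed coat. Match the native pattern, using an early endosperm promoter such as ZOU if the gene acts there.

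Finally, if the constructs differ in tag, introns or coding sequence, put your exact insert behind the native promoter. Resequence the plasmid meanwhile.

If it remains unclear, compare fluorescent reporters for both promoters in heart and torpedo stage seeds, because RT-PCR on pooled siliques hides both timing and location.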